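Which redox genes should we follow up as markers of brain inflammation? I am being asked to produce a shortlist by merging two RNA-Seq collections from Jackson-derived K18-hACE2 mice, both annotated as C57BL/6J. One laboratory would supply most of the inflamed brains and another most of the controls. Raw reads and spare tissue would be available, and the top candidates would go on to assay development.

A quick ranking could present differences in mouse background as inflammation markers. Despite the annotation, either collection could consist entirely of mice with intact Nnt, a redox gene partly deleted in C57BL/6J. I need genotypes before I merge anything.

Using a full-length transcript, I'll extract retained exon 2 and deletion-sensitive exon 9, then have BBDuk find exact 31-base matches in each brain. A hit in either mate counts as one pair. Solid counts for both exons point to an intact copy, and strong exon 2 by itself points to homozygous deletion.

An absence convinces me only when half the exon 2 count, times the exon 9 to exon 2 ratio in comparably prepared carriers, is well over five. I'll use DNA from the spare tissue to resolve thin coverage and to confirm the allele and zygosity wherever exon 9 turns up.

Next I'll cross-tabulate genotype, laboratory and inflammation. If genotype varies independently, I'll adjust for it before ranking. If it moves with inflammation, I'll report the confounding and ask for same-colony controls before we commission assays.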